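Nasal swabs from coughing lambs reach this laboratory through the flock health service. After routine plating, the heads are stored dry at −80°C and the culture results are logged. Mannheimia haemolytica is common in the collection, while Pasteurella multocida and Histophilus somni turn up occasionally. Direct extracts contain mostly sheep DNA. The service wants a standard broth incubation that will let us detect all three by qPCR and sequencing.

Set the incubation time from each species' own curve in swabs known to contain it. In cattle swabs, H. somni and P. multocida can peak near 14 hours, about four hours after total bacterial signal flattens. That guidance is tentative even for cattle and must be checked in sheep.

1. Keep all three targets in the trial run. Requirements in pure culture do not settle what grows from a swab, and bovine H. somni can increase in aerated broth without added CO₂. The reason is unknown.
2. Retrieve several positives and negatives for each species. A random selection might contain none of the rarer organisms.
3. Incubate the heads separately in 14 mL of brain heart infusion plus 1% glucose at 35°C. Stir hard under a breathable seal to keep the broth aerated.
4. Collect a pellet from 1 mL at time zero, then at two-hour intervals from hour 8 through at least hour 16. Continue even when cloudiness stops changing, because minor species contribute little to it.
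5. Assay each pellet for the three species and for 16S. With a fixed DNA mass per reaction, copies indicate a share of total DNA. Account for dilution and extraction yield to obtain copies per milliliter.
6. Graph each species by original culture result. Combining all the lambs lets the negatives bury a rise in the few carriers.
7. Select the time when the targets are jointly highest in positives and well separated from negatives. Extend the series if one is still climbing. If one never rises, use another approach for it, as this broth does not suit every organism.
8. Establish detection cutoffs by species and test them on other swabs, because cutoffs flatter the data used to choose them. For sequencing, also report assigned bases divided by genome size, so that readers can judge coverage.

Never use these cultures to estimate abundance in the lamb, since the species multiply unequally.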